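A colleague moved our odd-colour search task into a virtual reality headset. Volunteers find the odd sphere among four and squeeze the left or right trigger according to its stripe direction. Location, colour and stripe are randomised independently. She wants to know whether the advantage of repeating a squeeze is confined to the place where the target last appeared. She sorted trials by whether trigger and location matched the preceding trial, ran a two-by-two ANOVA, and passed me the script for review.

Most people would start with that ANOVA, but priming can look location-bound one trial back while older responses help elsewhere. Evidence for this is limited, so she should check. Regress reaction time on trigger match, location match, their interaction and colour match at lags 1–8 together. Test different-location benefits at lag one and averaged over lags 2–8. Then replace the trigger terms with Σ R_k λ^(k−1) g(d_k), where R_k is ±0.5 for match or mismatch k trials back, λ is fitted retention and d_k is target separation. Compare AIC for g = 1, same-location-only g, and exp(−d/σ), fitting σ.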